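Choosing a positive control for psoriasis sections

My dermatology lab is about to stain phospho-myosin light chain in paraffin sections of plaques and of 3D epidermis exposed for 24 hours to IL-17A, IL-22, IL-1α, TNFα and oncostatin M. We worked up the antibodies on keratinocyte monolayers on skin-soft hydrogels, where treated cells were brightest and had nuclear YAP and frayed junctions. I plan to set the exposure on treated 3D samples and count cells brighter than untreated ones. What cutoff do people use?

Use untreated 3D epidermis as your positive control, set the exposure there, and replace the cutoff with a measurement that can detect loss. These cytokines brighten monolayers even at skin-like stiffness, but are expected to dim stratified tissue by 24 hours. Your plan could saturate the controls and miss the response.

First confirm the normal pattern, with phospho-Ser19 concentrated in basal cytoplasm and phospho-Thr18/Ser19 edging the spinous and granular cells. Next, record mean epidermal intensity minus background and report treated over untreated, followed by layer values and the continuity of those edges. Look for reductions in both forms and broken edging. IL-36γ induction and a monolayer run in parallel will confirm that the cytokines were active.

Score YAP localization and E-cadherin independently. Nuclear YAP and frayed junctions should reappear in 3D, but they cannot identify regions of high myosin phosphorylation.

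For plaques, rely on border fragmentation, because fixation and handling distort brightness. Patient evidence is sparse and qualitative, and the culture evidence is narrow, so include similarly processed healthy skin and several independent cultures.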